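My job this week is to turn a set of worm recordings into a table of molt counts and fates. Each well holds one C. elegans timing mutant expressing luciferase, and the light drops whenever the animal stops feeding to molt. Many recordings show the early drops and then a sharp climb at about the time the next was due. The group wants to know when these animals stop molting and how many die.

I shouldn't equate that climb with vulval bursting or instant death. Because it replaces a dip, it could be an attempted molt with the pharyngeal cuticle left stuck. That link rests on one genotype, so I must check ours. I'll retrieve worms from the recorded wells, including siblings with ordinary traces, and inspect their heads with Nomarski optics. Agar-grown worms won't do, as the defect may appear only in liquid. Cuticle tethered at the mouth plug means I add an attempted molt, whereas tissue spilling from the vulva means rupture.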